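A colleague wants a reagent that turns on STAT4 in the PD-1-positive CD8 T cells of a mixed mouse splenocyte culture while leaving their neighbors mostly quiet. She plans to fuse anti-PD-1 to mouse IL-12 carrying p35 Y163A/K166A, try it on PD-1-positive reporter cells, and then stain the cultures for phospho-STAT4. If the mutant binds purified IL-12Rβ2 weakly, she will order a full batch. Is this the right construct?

She should order p40 E81A/F82A instead. Her p35 mutant binds purified IL-12Rβ2 poorly but still binds cells well, and anti-PD-1 adds essentially no potency to it on PD-1-positive reporters, the only system where that failure is established. The p40 mutant binds cells poorly and gains greatly from targeting on reporters, and it is also rescued on activated primary CD8 T cells.

For any new variant, she should favor poor binding to intact cells with some signaling left, then titrate its targeted fusion against a matched irrelevant-antibody fusion. For these cultures, make the p40 fusion.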